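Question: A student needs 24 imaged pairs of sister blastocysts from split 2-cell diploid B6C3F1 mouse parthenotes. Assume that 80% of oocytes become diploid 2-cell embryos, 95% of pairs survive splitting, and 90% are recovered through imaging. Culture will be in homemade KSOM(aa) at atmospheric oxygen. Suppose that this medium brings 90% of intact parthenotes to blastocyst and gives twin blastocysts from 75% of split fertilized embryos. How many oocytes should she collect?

Model answer: Both developmental rates describe material given one treatment, whereas hers will be given two. Borrowing either rate, or multiplying them, assumes that the treatments do not interact. Separate measurements cannot test that assumption, and the combined outcome may be much worse than they suggest.

Taking 75% as her twin yield would imply about 47 oocytes, which could leave her with hardly any pairs. Split mouse parthenotes can largely fail in KSOM(aa) despite good development of intact parthenotes and fertilized halves. This is an empirical finding from one laboratory, with no established explanation. High survival at splitting offers no reassurance.

The number therefore cannot yet be fixed. She should start with SAGE 1-Step and compare it with at least one other commercial single-step human IVF medium, assigning about 25 split parthenotes to each from the same activation batches. After 72 hours she should measure q, the fraction of pairs that yield two blastocysts.

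The requirement is then 24/(0.80 × 0.95 × q × 0.90), or about 35/q oocytes. Because the pilot is small, she should enter a lower confidence bound for q in her chosen medium. If that bound were 0.4, for example, she would collect 88 oocytes.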